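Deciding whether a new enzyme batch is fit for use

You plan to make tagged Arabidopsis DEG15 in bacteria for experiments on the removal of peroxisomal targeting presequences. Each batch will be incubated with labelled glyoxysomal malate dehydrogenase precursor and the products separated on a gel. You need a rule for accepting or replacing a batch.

Do not accept a batch on that substrate alone. By published accounts, one or more unrelated proteases make the same cut, and bacterial DEG15 makes it without processing thiolase or citrate synthase precursors. Assay all three, each against buffer and inactive enzyme, and act on the pattern.

**Only malate dehydrogenase matures.** Keep the batch for now. General proteolysis is the likelier cause, but a weak specific enzyme would look identical if the other substrates were hard to cleave. Repeat next to non-denatured cotyledon extracts from wild-type and deg15 knockout plants.

**Only the wild-type extract processes the other two.** The substrates are cleavable, so the batch is faulty or needs a plant factor. Try a different enzyme source, or work in plants.

**Wild-type extract leaves a precursor intact, or knockout extract cuts it just as well.** That precursor lacks a valid positive control and cannot condemn the batch. Switch to stable expression in deg15 plants, where full-length DEG15 with its C-terminal targeting signal restores malate dehydrogenase and thiolase processing.

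**The batch gives three mature-sized products that the controls lack.** Accept it and begin your experiments.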